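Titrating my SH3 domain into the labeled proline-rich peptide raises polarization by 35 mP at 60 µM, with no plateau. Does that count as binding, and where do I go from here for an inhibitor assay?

It is plausibly weak binding, which is common for SH3 domains, but it does not count until you can compete it off. Without a plateau you cannot report a Kd, and stickiness to the dye or protein background could give the same rise.

1. Add unlabeled peptide, up to about 1 mM with the pH checked, to 60 µM domain. Specific binding should fall toward baseline, while a peptide with the key prolines mutated should do little.
2. Run protein-only blanks and titrate against free dye. Check that total intensity stays constant.
3. If it competes, extend the titration to 200 to 300 µM, solubility permitting.

I would not screen with this pair, because the window is small and that much protein would soak up inhibitors. Instead, order two or three tighter tracers, using a known high-affinity ligand for the same groove, even from a different partner, or extending the native flanking residues, and vary which end carries the dye. Aim for a soluble tracer with a Kd of a few micromolar or better and a window near 100 mP. Keep your original peptide unlabeled as the positive control, and check that it displaces the new tracer. An isolated SH3 domain is only about 7 kDa, so a GST or MBP fusion should enlarge the shift.

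Then screen at 50 to 80% binding, once Z' exceeds 0.5. Confirm hits against your original partner, since competing peptides need not make identical contacts. If no tighter peptide emerges, try AlphaScreen, where bead avidity helps with weak interactions, or NMR for a small compound set.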